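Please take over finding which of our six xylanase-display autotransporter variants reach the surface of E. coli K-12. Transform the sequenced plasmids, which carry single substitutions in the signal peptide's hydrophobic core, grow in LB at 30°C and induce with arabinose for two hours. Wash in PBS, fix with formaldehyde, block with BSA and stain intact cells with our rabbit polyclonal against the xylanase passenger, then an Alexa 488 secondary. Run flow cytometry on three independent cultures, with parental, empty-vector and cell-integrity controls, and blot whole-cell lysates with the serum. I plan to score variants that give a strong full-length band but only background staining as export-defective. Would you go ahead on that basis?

Your scoring depends on the antibody detecting a surface-exposed variant as well as it detects the parent. That is reasonable here because the substitutions lie in the signal peptide, which is removed during export. Any passenger reaching the surface should have the parental sequence, so epitope loss or sensitivity to formaldehyde should not differ between constructs. K-12 also lacks the long O-antigen chains that might shield it.

A passenger could reach the surface and then be released, for example by OmpT, leaving an export-competent cell unstained. However, the variants share the parent's host and mature sequence, so good parental staining would make selective shedding unlikely. Rabbit serum may also recognize E. coli components, but the empty-vector control will show this in both assays. Conversely, damaged envelopes could admit antibody and make trapped protein look displayed. That could vary with the toxicity of each construct, and it is what your integrity controls are there to catch.

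The blot detects denatured protein from every compartment, whereas cytometry detects accessible protein on individual cells. That difference serves your purpose, since a strong full-length band excludes failed expression or wholesale degradation as the reason for absent staining. Precursor and processed forms may run together, but you do not need to distinguish them to establish a failure of display. Arabinose can induce only part of a population, although cells producing enough protein for a strong band should still appear as a positive subpopulation if they display it.

I would go ahead as planned. With clear parental staining and satisfactory controls, I am fairly confident that the risk of wrongly calling a variant export-defective is low. The score would mean that the protein is made but does not detectably reach the surface under these conditions, without identifying which export step fails.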